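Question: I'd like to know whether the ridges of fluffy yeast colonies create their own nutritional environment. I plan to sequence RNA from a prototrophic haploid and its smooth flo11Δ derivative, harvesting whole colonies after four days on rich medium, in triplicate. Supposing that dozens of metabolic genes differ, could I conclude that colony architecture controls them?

Best answer: You would be removing a protein and drawing conclusions about just one of its effects. Biological parts often serve several functions, so the intended one collects the blame for all that is lost. HIV researchers meet this with integrase mutants made to lose RNA binding. These also lose binding to a host protein, so their defects can't be pinned on RNA.

Your intended loss is the ridges. But deleting FLO11 also lowers its upstream regulators TEC1 and MGA1, probably by feedback, and alters many other transcripts. A colony can go smooth with very little change in expression, so you could end up describing a nutritional environment that isn't there.

From that pair, conclude only that deleting FLO11 changes those genes. To test architecture, add two independent isolates of a cell wall mutant such as cis3Δ. The evidence for it comes from one background, so check that yours is smooth and retains most of its FLO11 transcript. Treat a metabolic gene as a candidate response to architecture only if it moves about equally in both deletions.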